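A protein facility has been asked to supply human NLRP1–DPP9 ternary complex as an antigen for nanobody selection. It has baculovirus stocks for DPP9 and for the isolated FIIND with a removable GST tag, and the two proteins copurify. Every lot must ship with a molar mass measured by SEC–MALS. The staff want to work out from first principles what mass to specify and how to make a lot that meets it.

Express UPA from its own construct alongside FIIND and DPP9, and specify a leading peak of 250–265 kDa. The reasoning runs as follows.

1. Light scattering weighs whatever remains associated at the detector. A DPP9 dimer carrying one FIIND and one extra UPA weighs about 200 + 35 + 18 = 253 kDa. Loading both protomers would give 306 kDa, which should not be assumed.
2. Autocleavage cuts FIIND's backbone but leaves ZU5 and UPA folded together. Two constructs therefore yield mainly binary complex, even though capture and preparative chromatography look convincing.
3. Binary binding exchanges rapidly, and Kd = F × empty/filled, where F is free FIIND. Rearranging gives a filled fraction of F/(Kd + F).
4. With Kd near 3 µM and F diluted to 0.5 µM, only one site in seven is filled. The detector reports essentially DPP9 dimer, around 190–200 kDa.
5. The missing UPA needs its native N-terminus to enter the active site. Joining SUMO directly to residue 1213 lets the insect cells' proteases generate that end.

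Laboratories have not all seen the same behavior, so inject lots made with and without SUMO–UPA at 0.5–1 mg/ml. Fit overlapping peaks individually, and confirm that the heavier one depends on the addition.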